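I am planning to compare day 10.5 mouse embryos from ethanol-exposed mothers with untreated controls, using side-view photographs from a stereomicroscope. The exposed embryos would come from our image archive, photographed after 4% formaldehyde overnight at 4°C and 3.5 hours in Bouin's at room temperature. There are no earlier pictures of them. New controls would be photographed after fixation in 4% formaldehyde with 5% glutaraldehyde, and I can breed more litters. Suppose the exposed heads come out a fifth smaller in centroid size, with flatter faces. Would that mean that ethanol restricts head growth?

You could get that result with no ethanol effect at all. The archive's protocol can shrink such heads by about a quarter in linear size and change their shape, whereas your control fixative takes off a little under a tenth. That alone could leave one group about a fifth smaller. The change is in the tissue, so it affects a microscope photograph as well as a scan.

1. Above all, collect new exposed and control litters and process them identically. Use your 4% formaldehyde and 5% glutaraldehyde, made up in phosphate-buffered saline, overnight at 4°C. This also limits distortion if you later want micro-CT in air, for which you would add a 1-hour soak in iothalamate meglumine at room temperature.

2. Find out what fixation does in your hands, because results are not the same in every lab. Take six to ten embryos spanning both treatments, and photograph them submerged with a scale, first fresh and then after each fixation step and any scan. If you want to use the archive, do the same for its protocol.

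3. Move a few embryos, set them up again and retake the pictures to establish your measurement error.

4. For each embryo, divide fixed centroid size by fresh centroid size. If those fractions agree, try dividing your measurements by their mean as a first correction, with no cube root. Keep a separate factor for each protocol, and for each treatment if they differ.

5. Examine shape on its own, since no size factor can undo a flattened face. If processing changes the profile nearly as much as ethanol appears to, try gentler handling and better support, then remeasure.

Until then, report the archive's values as fixed sizes. For this stage, view and schedule, you may add a rough fresh centroid size by dividing by 0.735, provided you state the factor. Draw no conclusion about ethanol until you have compared groups processed alike.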